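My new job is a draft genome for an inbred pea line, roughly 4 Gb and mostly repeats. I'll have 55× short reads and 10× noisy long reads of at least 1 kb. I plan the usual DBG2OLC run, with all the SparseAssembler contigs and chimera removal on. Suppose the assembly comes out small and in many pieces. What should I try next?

My instinct would be to loosen the overlap thresholds. But this method decides that two things belong together because they carry the same tags, and I won't have asked whether the tags are distinctive. If they aren't, a more permissive match is likely to admit more confusion.

My tags are the contigs. Those with excessive depth probably represent many repeat copies at once, tying together reads from different chromosomes. Others will be errors or too small to be informative. I could spend weeks tuning around them, then wrongly decide that 10× is hopeless.

The next attempt should therefore use fewer contigs. I'll draw depth against length, find the single-copy band among the long contigs, and drop everything under about 300 bp or outside 0.5 to 1.5 times the central depth. That may take most of the contigs and 40% or so of their bases, yet it can improve both length and contiguity. I know of no evidence for pea, so the first run becomes my control. I'll keep its settings, recompute the compressed reads with `LD 0`, and check any gain with BUSCO and short-read mapping.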